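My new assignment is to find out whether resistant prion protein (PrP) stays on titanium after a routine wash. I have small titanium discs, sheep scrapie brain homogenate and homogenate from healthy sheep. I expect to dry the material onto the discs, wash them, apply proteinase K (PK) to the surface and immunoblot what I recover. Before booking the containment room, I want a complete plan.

A hurried report could call a contaminated disc a failed digest, simply because its bands had not moved down by 6–8 kDa. With mouse RML6 air-dried on 316L steel beads and detected with POM1, resistant PrP survives on-bead digestion as weaker bands at the undigested positions. Those beads transmit disease. Shielding by the metal and poor enzyme penetration into dried deposits are both untested explanations.

Sheep material on titanium might give either pattern, so I need a rule that accepts both. I will ask whether signal persists on infected discs while disappearing from uninfected ones. That distinguishes the RML6 beads from their controls, although nobody has formally set it against the size rule.

First, I will coat infected and uninfected discs and dry and rinse them identically. I will keep some of each homogenate liquid.

Second, I will prepare all four materials with and without PK, using an antibody that recognises sheep PrP. My starting point for the discs is the bead recipe: 20 µL of phosphate-buffered saline with 25 µg/mL PK, applied directly for 30 minutes at 37°C and 1,100 rpm. The liquid must cover the coated area.

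Third, I will read the controls. Uninfected discs need a strong signal that PK removes, and the liquid scrapie sample must shift. If normal PrP lingers or the liquid sample stays unshifted, I will adjust the digestion and repeat.

Fourth, I will read the infected discs. Unshifted bands count as resistant PrP, and so does a shifted core alone. Neither tells me the mechanism. Blank lanes at this stage send me back to coating and recovery.

Finally, I will test the routine wash on both sets, keeping uninfected discs in every run. I will describe a blank as undetected PrP, with infectivity unresolved. Whenever the controls pass, I will report any surviving signal as residual contamination.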